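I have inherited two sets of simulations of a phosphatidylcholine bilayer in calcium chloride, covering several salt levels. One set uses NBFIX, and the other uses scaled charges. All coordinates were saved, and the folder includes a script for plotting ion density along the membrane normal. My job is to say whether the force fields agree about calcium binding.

Hydrated and lipid-bound calcium can occupy the same depth. NBFIX suppresses direct contact, so that script could draw similar curves despite much weaker binding. I will instead count each ion once if it lies within 0.325 nm of any phosphate or carbonyl oxygen, average over frames, and divide by the number of lipids. I will compare the models against bulk concentration, which is 55.5 M times the ion-to-water ratio far from the membrane. With phosphatidylserine, I would include carboxylate oxygens and leave open which model binds more.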